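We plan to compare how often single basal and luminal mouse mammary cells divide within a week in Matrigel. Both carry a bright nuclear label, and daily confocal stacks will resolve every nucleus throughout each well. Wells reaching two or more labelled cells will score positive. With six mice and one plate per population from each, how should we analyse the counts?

Scoring growth from images can bias a comparison when real positives fall below a detection limit, and do so more often in one group. That is why counting visible organoids misses about half the productive luminal wells, whose clones are small, and why progenitor comparisons call for replating.

Your measurement has no such limit. The smallest possible positive is two cells, and you can resolve both, so a tiny clone registers as surely as a huge one.

Use the image scores as they stand. Calculate the fraction of founders that divide for each population in each mouse, and compare the six pairs, treating the mouse as the replicate. Report the mean paired difference in division frequency with its confidence interval.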